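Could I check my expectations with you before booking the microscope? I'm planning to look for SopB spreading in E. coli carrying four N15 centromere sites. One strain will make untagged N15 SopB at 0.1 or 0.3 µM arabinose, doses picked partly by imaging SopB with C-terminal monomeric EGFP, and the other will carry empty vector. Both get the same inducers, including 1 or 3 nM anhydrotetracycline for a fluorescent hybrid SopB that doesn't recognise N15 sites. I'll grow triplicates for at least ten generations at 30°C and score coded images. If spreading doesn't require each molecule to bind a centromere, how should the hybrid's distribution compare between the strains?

Your hybrid can't find the N15 sites itself, so it should gather there only if N15 SopB recruits it. If the experiment misled you despite a clean empty-vector control, I would look first at the doses, since they were chosen partly with an EGFP fusion that might assemble or accumulate differently from untagged SopB.

To erase the difference between strains, that mismatch would have to leave the untagged protein too scarce to build complexes, or abundant enough to crowd out the hybrid, at every dose combination. That seems unlikely. Monomeric EGFP has little tendency to cluster, a C-terminal tag leaves the N-terminal region needed for spreading free, and you cover a threefold range of each inducer. A modest mismatch would mainly alter focus brightness or the fraction of cells with foci.

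The other thing the empty vector can't reveal is mixed dimers. If the proteins share a compatible dimerisation domain, a hybrid subunit could reach a site attached to an N15 partner. However, such a dimer has only one suitable recognition domain for a palindromic site and should compete poorly with N15 homodimers. Four sites could also hold only about four hybrid subunits directly per copy of the locus. That might give a faint spot, but it wouldn't explain bright foci containing a substantial share of the cell's fluorescence.

I would book the microscope. On your hypothesis, the hybrid should form discrete foci in cells making N15 SopB, with their number and position following the DNA carrying the sites. With empty vector, it should remain diffuse or form a haze over the nucleoid. Contrast may be better at 1 nM anhydrotetracycline because there will be less unrecruited protein. Record focus intensity as well as frequency, since bright, SopB-dependent foci are what would support recruitment beyond the sites themselves.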